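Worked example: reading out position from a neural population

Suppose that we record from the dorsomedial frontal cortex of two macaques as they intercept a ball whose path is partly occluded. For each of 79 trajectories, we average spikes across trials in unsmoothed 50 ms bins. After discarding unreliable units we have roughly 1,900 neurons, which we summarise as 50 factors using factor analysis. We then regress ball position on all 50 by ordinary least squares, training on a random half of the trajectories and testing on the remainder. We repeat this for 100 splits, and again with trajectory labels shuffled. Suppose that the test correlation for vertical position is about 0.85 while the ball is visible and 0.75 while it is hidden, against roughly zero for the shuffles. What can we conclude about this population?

Let's follow a neuron through one trial. While the ball is visible, it receives visual input. When the ball vanishes, the monkey still has to intercept it, so the neuron stays engaged in the task. Could our hidden signal be just a fading visual response? That could cover roughly the first 100 to 200 ms, but would struggle to sustain 0.75 over a longer occlusion, and our unsmoothed bins smear nothing forward.

Could the orientation of our factors matter? Least squares on all 50 gives identical predictions after any invertible rotation or rescaling, because the weights compensate. That effect is exactly zero.

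Our neuron may also receive signals about gaze, the planned hand movement and the remembered launch, all of which correlate with ball position. These could carry much of the signal, and shuffling wouldn't separate them. That limits claims about mechanism, but the information is still there.

So we can conclude that trial-averaged population activity carries linearly decodable information about vertical ball position, which generalises to held-out trajectories and remains strong, though somewhat weaker, during occlusion. We haven't established single-trial accuracy, or that this area simulates the ball's motion.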